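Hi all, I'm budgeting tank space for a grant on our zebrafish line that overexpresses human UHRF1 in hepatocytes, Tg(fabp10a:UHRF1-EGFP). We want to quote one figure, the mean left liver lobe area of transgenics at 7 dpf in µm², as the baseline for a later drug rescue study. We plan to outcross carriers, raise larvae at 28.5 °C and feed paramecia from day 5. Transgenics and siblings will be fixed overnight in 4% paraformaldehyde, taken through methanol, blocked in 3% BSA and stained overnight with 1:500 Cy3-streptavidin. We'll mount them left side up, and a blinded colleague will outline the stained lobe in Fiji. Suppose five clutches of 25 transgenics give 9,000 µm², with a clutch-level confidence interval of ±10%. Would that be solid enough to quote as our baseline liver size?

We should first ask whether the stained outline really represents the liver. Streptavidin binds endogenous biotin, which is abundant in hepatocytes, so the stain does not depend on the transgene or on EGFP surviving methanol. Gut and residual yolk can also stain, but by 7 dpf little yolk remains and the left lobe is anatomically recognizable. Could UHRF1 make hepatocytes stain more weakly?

It acts in the very cells whose biotin we rely on, so we cannot assume otherwise. Mild dimming would leave the boundary intact, whereas severe dimming would erase tissue from our outline. That matters especially for a rescue study, because a drug that merely restored staining would seem to have made the liver grow.

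Nothing in the design tells us which degree of dimming to expect. The answer is an empirical one, specific to this model: the transgenic livers stain at 5 dpf, but by 7 dpf they lose streptavidin staining even though EGFP shows that they are still there. Sibling livers stain normally. Our 9,000 µm² would thus describe whatever still stained, and a narrow interval would not make it liver size.

So we should not quote it. We should measure the five clutches by their hepatocyte EGFP and use that same label for treated and untreated transgenics in the rescue study, keeping Cy3 for siblings. First we should confirm that EGFP remains visible after fixation and methanol, detecting it with anti-GFP if necessary. We should also outline some 5 dpf transgenic lobes in each channel to check that the areas agree. Once they do, the mean EGFP area at 7 dpf can go into the grant.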